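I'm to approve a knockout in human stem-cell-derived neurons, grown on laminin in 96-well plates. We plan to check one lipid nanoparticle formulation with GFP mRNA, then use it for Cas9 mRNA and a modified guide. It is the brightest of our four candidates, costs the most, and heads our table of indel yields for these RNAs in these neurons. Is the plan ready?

The only test scheduled uses a different payload from the one we care about. That misleads when carriers are chosen on the substitute, because their order can change with their contents. In neurons, a particle can be several times brighter with GFP and still edit less, so choosing by fluorescence could cost us our best editor.

For that to happen, though, brightness must be what eliminates the others. Our indel table already ranks them with the real cargo in the right cells, and this one leads. GFP only has to confirm delivery and flag toxicity, which it can do.

I'll approve the plan as written. Dimmer formulations can be dropped once their editing has been compared, and ours has been.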